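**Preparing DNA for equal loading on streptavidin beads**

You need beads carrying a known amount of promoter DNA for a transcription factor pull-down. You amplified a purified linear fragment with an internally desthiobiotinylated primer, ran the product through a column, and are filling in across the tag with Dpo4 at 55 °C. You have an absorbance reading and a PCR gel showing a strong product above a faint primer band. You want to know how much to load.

Most people would add Exonuclease I to the finished reaction, clean up, and calculate loading from absorbance. That can overestimate the promoter DNA. At 37 °C, primers pair through short matches and Dpo4 can extend them before they are digested. The resulting dimers resist the nuclease, may survive a column, absorb UV light and, if tagged, occupy bead sites.

**Fix:** Take the reaction straight from 55 °C to a column to remove Dpo4 and dNTPs. Brief heating will not disable this polymerase. Omit this cleanup only for PCR products with no detectable primer on SYBR Gold-stained denaturing PAGE.

Digest the eluate in 1X ThermoPol with Thermolabile Exonuclease I (0.5 µl per 100 µl, 37 °C, 4 minutes). Chill while the block warms, inactivate at 80 °C for 1 minute, and repurify with two washes into 10 mM Tris-HCl, pH 8.0.

**Before calculating the load:** Dimer yields have not been reported, so compare aliquots from before and after digestion on native and denaturing gels. If a new band lies between primer and template, gel-purify. Measure concentration once the DNA is clean.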